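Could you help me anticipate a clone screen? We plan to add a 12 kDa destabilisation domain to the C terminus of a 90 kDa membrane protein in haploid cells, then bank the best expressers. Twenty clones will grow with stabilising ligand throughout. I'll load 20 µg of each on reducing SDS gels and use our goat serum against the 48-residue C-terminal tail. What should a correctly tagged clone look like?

You would be ranking modified molecules with a reagent made for the unmodified one. Whenever a modification touches the feature being sensed, plentiful material can seem scarce. Sequencing labs meet this with phage T4 DNA, which reads low in a fluorescent assay, probably because sugars on its bases hinder the dye.

Your serum stands where their dye does, and your tag where their sugars do. A correct clone may show the hoped-for band near 102 kDa, but it could also give a blank lane, and you would throw away exactly what you wanted.

Tagging a C terminus can abolish detection by a polyclonal raised against that whole tail, even on a denaturing blot with no residues deleted. Such a serum may depend mostly on the free end of the chain, although that explanation is untested and I can't give you odds for yours.

Probe replicate blots, including parental lysate, with the serum and an antibody against a region far from the tag. If only the latter shows 102 kDa, rank your clones with it, and keep the serum for spotting leftover native protein. Discard no blank clone before that comparison.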